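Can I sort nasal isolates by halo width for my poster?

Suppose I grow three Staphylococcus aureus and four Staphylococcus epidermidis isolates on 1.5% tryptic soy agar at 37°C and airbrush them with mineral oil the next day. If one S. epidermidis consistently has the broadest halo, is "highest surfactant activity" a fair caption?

That would justify "broadest oil halo". On this medium, S. epidermidis L0021-06 beats S. aureus L0021-02 on 24-hour halos, but the S. aureus wins when extracts of rinsed 18-hour colonies are tested for drop spreading. Your isolates may or may not behave that way, and their halos cannot tell you.

Add the drop assay, starting from three separate overnight cultures of each isolate:

1. Grow extra plates and keep them free of oil.
2. At 18 hours, rinse the colonies with water, suspend each isolate in 500 µL of sterile water and vortex for 10 seconds.
3. Make further suspensions from unrinsed 24-hour colonies at equal optical density, because handling could affect the order.
4. Pipette 20 µL drops onto Parafilm M, including water and 1% SDS for reference. Measure them one minute later, when the widest marks the most active extract.

Show the two rankings side by side. If they conflict by more than the replicates vary, keep both and write a caption such as "Isolate A ranks first by oil halo, and isolate B by drop spreading."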